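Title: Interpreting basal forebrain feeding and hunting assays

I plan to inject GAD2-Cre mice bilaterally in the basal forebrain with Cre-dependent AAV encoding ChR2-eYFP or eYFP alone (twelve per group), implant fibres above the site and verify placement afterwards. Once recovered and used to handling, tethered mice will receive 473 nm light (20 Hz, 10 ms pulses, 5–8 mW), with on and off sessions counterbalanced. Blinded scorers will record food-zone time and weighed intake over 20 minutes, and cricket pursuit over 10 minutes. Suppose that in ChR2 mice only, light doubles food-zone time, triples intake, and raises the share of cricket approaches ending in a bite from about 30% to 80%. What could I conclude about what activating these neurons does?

The eYFP group controls for light, heating and tethering, and counterbalancing covers session order. Could stimulation simply make the mice move more, so that they meet food and crickets more often? That could increase the number of approaches, but your hunting score is already expressed per approach, and extra encounters alone would not raise biting from 30% to 80%. Nor would general restlessness readily keep mice at the food twice as long while tripling intake. These measures together point to behaviour directed at food and prey.

With placements verified, you could conclude that activating basal forebrain GAD2 neurons is sufficient, under these conditions, to increase feeding and promote predatory attack.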